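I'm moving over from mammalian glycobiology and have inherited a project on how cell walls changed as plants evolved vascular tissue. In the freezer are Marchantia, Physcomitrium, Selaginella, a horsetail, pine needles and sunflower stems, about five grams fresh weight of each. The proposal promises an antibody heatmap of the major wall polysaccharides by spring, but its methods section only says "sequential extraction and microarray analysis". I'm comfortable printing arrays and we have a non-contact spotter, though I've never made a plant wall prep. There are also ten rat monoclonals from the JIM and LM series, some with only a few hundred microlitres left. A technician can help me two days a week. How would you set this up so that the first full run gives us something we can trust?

Run a small pilot on sunflower, Marchantia and Selaginella first, taking it from wall preparation to antibody titration. Check that your ten antibodies cover homogalacturonan, galactan, arabinan, xyloglucan, xylan and mannan. Try 1:10, 1:50 and 1:100 in small chambers to conserve stocks.

Have the technician freeze-dry and ball-mill half of each sample. Wash with 70% ethanol until pale, then 1:1 chloroform:methanol and acetone, and air-dry. Extract 10 mg of this residue with 300 µl of 50 mM CDTA at pH 7.5, then 4 M NaOH containing 0.1% sodium borohydride, shaking for two hours each. Spin hard to protect the nozzle, and check its alkali tolerance.

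For the full run, extract each species three times and print four dilutions in duplicate on nitrocellulose. Include polysaccharide standards, extractant blanks and a pooled reference on every array, plus one array with anti-rat secondary alone. Proceed once pilot standards react correctly and signals fall with dilution.

Print both extracts on every array so each antibody sees both. Pectin usually comes out in CDTA, but Selaginella's pectin epitopes appear mainly in NaOH, as horsetail galactan and arabinan may, so probing only CDTA could falsely suggest absence. JIM5 can still detect homogalacturonan after NaOH, but pair it with LM19, which suits de-esterified pectin better.

Scale the heatmap separately for each antibody and keep the fractions distinct. Alkali strips esters, so JIM7 and LM20 are informative only in CDTA extracts, and a blank means only that the epitope was not detected.

Your samples confound organ with lineage, and repeat extractions are technical replicates. Start sourcing independent collections now, including pine stem, so you can support evolutionary conclusions by spring.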